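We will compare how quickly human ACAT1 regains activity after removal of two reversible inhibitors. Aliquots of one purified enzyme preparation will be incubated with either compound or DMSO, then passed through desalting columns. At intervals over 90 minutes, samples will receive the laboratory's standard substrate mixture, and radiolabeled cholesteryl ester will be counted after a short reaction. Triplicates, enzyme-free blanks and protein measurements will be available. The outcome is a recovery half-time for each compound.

These counts arise when active enzyme joins labeled fatty acid to available cholesterol. In living cells, inhibition enlarges the nearby cholesterol pool, exaggerating later recovery unless lysates are assayed with excess cholesterol in micelles. Purified enzyme has no cellular supply to accumulate, and every aliquot receives identical substrates, so the standard analysis applies. We will subtract blanks, calculate rates per milligram within the linear range, and divide by time-matched DMSO rates. Where a single exponential describes recovery, its rate constant k will give the half-time as ln(2)/k.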